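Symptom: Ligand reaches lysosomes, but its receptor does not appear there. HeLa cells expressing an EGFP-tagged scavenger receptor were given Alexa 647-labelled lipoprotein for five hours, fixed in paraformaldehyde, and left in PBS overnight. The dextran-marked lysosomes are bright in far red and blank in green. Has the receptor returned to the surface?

Permeabilize a parallel fixed dish before concluding that the receptor recycled or was degraded. Use 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature, then compare background-subtracted GFP in dextran-positive compartments with an untreated dish at identical settings. Acid dims EGFP, and fixation followed by neutral storage can leave the lysosomal tag dark. Signal that appears after saponin means the tag had arrived. Residual acidity is an unproven explanation, and evidence is limited, so check your own cells. If nothing appears, try anti-receptor staining and lysosomal protease inhibitors.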